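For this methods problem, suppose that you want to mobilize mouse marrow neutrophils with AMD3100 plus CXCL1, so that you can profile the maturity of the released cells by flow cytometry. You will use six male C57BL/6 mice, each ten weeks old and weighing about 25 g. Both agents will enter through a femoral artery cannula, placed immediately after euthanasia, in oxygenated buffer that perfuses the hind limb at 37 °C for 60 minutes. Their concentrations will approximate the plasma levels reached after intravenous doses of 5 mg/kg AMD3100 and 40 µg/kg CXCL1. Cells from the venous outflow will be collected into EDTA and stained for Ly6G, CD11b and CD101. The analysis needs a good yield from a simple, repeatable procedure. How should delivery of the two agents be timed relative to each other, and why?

My first inclination is to give them together. AMD3100 blocks the CXCR4 signal that retains neutrophils in marrow, while CXCL1 draws them out through CXCR2, so the effects should reinforce each other when they overlap.

Would AMD3100 need a head start? In a living mouse, staggering can align responses that peak at different times because of absorption and clearance. Here both agents enter the artery directly at maintained concentrations, and AMD3100 should occupy its receptor within minutes. Delaying CXCL1 would mostly sacrifice combined exposure in a preparation that runs for only an hour.

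Could continuous CXCL1 defeat itself by desensitizing CXCR2 or flattening its gradient? Release may taper, but fresh perfusate keeps supplying chemokine from the sinusoidal side, which is the direction I want the cells to travel. CXCR4 blockade also persists, and released cells are carried away. I see no clear gain from pulses to justify the extra handling.

I also wonder whether a good yield could merely be blood left in the limb. Residual and marginated neutrophils would look mature and could bias the profile, but they would do so with either order of delivery. That calls for a brief washout.

Might the schedule obscure immature cells? CXCL1 probably favors mature, CXCR2-rich neutrophils and can raise surface CD11b, but staggering would remove neither effect. CD101 with Ly6G should still distinguish maturity, and the aim is to describe the released cells rather than the whole marrow.

I would therefore deliver both agents simultaneously, mixed in one reservoir and infused continuously for the full 60 minutes, collecting throughout. My one precaution is to flush briefly with plain buffer beforehand and discard that bloody outflow. I expect substantial release, dominated by mature CD101-positive neutrophils with a smaller immature fraction. I am confident this is the simplest repeatable schedule, and fairly confident that staggering would add little yield.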